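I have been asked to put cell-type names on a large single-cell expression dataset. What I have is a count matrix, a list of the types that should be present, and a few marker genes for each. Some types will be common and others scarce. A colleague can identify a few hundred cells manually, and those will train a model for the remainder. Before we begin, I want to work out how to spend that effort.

A rushed job could leave me with a classifier worse than one trained on randomly chosen cells. The way to get there is to query around the 75th percentile of uncertainty, hoping for informative cells without the doublets. It sounds like a halfway choice, but on cleaned data its accuracy tends to fall below both random and most-uncertain selection. A possible, unconfirmed reason is that a narrow band offers neither the hardest cases nor a cross-section of the population.

That settles my order of work.

1. I filter doublets at the outset, so the selection rule doesn't have to guard against them.
2. I gather roughly 20 initial cells for labeling by visiting the expected types in rotation and taking the remaining cell with the highest average marker expression. This matters most if the budget shrinks.
3. I train a random forest on roughly 20 principal components. Logistic regression is usually a weaker selector.
4. I turn each unlabeled cell's class probabilities into entropy, H = −Σ p log₂ p. My colleague labels the ten largest, I retrain, and we repeat to the end of the budget. This is the step I must not water down.
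5. We examine doubtful selections and throw out artifacts one at a time.
6. I record which types turn up, because an unseen type that resembles a known one may never register as uncertain.

No strategy wins everywhere, and I can't assume how big the advantage will be. If reference labels exist, I'll compare with an equal number of random labels across about ten train-test splits, scoring balanced accuracy on the held-out cells. I would test even a retreat to the 95th percentile that way. I should also note in the handover that heavy doublet contamination or shaky labeling could change the ranking.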